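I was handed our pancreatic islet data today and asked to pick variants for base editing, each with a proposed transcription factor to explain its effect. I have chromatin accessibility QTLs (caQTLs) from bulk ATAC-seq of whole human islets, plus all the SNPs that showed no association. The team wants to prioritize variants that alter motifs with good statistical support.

My picks depend on which motifs pass, and islets mix cell types. If I pool everything, unrelated peaks could bury a delta-cell factor, and its variants would never get edited. I'll take each cell type's open regions from a public single-cell ATAC islet atlas. Within each set, I'll score both alleles and compare how often caQTLs and non-associated SNPs alter each motif, using Fisher's exact test corrected across motifs and sets. My controls must share those regions, or I'll just rediscover their usual motifs. I'll nominate variants from these hits and the pooled ones.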